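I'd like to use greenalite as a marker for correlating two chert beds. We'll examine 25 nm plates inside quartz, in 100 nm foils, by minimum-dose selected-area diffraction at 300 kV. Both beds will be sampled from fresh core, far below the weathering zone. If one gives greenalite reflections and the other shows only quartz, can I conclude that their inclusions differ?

Loss of greenalite to surface weathering would be the usual objection, but your deep, fresh core answers that. My concern is that you would be inferring absence from a measurement dominated by something else. When a target occupies a tiny share of the sampled volume, its signal is easily overlooked beside that of its surroundings. Nearly everything in your aperture will be quartz, and minimum dose keeps it diffracting strongly. You could miss greenalite and separate two beds that really match.

Use more dose. In foils like yours, quartz loses its crystallinity before greenalite does, although nobody knows why. Photograph any textures you need, since the change is permanent. Then expose each plate and all the quartz in the selected area, starting at normal imaging brightness and condensing gradually if nothing happens, but never to full focus. Stop when the quartz spots have become a diffuse ring near 4 Å. Tilt the plate edge-on and look for the 7.2 Å basal spacing together with the roughly 23 Å superlattice. Compare the beds only after treating several grains from each this way.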